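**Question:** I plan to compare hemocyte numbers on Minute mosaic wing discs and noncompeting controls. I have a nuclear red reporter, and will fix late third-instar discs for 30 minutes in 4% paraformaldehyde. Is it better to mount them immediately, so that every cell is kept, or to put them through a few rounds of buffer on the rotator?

**Best answer:** Your objects sit on a surface, and you are choosing how much liquid to pass over it. Rinsing takes weakly held material first, so it changes what a measurement represents. Soil scientists meet this when washing salt from a mineral fraction also removes carbon, by different amounts in different soils.

They skip the rinse because they need the total. Your total includes many hemocytes that stick casually to any disc. That variable load can inflate controls and make real recruitment look absent.

Use the rotator. Recruited cells probably adhere more tightly, so losing more from controls is the signal you want. Start with three or four gentle ten-minute washes in PBS with 0.1% Tween-20, and avoid vigorous washing, which can empty both groups.

Not every lab sees this, so first mount both genotypes and a known recruiting condition after zero to five washes. Settle where controls are low and steady but the positive condition retains cells, and use that protocol on independent samples.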